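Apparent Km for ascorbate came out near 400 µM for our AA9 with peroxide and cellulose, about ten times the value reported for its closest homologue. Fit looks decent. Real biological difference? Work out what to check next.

I wouldn't call it biological yet. Ascorbate mainly primes the enzyme, so its apparent Km reflects how often the copper needs reducing again and how fast that happens. Less cellulose, weaker binding or more peroxide can all raise it, and lower pH slows reduction. Phosphate also slows reduction in some AA9s, so it might contribute.

First compare those conditions with the paper's, including whether both enzymes have a binding module. Then repeat the titration from about 10 µM to 2 mM at your usual cellulose loading and at three times that. A falling Km points to reoxidation of unbound enzyme. If you use phosphate, also titrate in MOPS at matched pH and see whether Km drops.

Use fresh ascorbate, desalted enzyme and several early time points, because ascorbate depletion or enzyme inactivation can still give a convincing fit. Include controls without peroxide, since ascorbate generates its own.

If the gap survives with both enzymes run side by side in MOPS, believe it, and compare their cellulose binding next.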